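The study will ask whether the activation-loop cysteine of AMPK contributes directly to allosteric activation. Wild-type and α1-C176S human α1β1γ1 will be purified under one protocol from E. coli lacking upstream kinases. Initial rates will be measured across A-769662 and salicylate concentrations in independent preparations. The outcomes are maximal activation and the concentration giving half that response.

The primary comparison will use only phosphorylation-matched proteins. Wild-type autophosphorylates β1-Ser108 to roughly half occupancy or more during expression, while C176S is expected to remain unphosphorylated but functional. Because this phosphate stabilises the drug pocket, untreated curves would confound substitution with phosphorylation. That expectation has limited support and will be checked by blotting.

Both proteins will receive CaMKK2 and MgATP until Thr172 and Ser108 phosphorylation plateau, with occupancy confirmed by mass spectrometry. A deficit that disappears after matching will not count as evidence of a direct role for Cys176.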